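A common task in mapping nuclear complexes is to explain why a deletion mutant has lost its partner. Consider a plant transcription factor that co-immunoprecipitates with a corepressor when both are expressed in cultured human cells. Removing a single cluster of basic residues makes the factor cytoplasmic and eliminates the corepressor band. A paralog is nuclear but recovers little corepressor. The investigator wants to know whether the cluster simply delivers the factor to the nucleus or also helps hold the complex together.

Import depends unequally on the four core residues of a classical monopartite nuclear localization signal (NLS). Importin relies on the basic first, second and fourth residues, while the third matters least. That position offers a way to disturb association while preserving import.

Adding a viral NLS to the deletion cannot make this separation. The new signal is another short basic motif and may replace the original in binding, even from a distant site. Association can therefore return although the native motif contributes to it. Replacing the whole cluster with alanines also destroys import and requires the same ambiguous rescue.

1. Align the cluster to the four-residue core. For a bipartite or nonclassical signal, first identify its own import-tolerant positions.
2. Change only the third residue, adding no extra NLS. Make an alanine mutant and a milder one, borrowing the third residue from the poorly binding paralog's NLS if it differs.
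3. Image both mutants to confirm that they remain nuclear.
4. Compare their co-immunoprecipitation with that of wild type and the deletion.
5. Convert the paralog's own NLS into the factor's motif, confirm unchanged localization, and look for a gain in association. Try every candidate site, because a neighboring folded domain may block access.

A nuclear mutant that loses the corepressor implicates the motif beyond import, whatever a rescue shows. A gain in the paralog strengthens the case, whereas failure says little. If the mutants still associate, only tolerance of those changes is established, since the basic residues could serve both functions. With rescue alone, report the binding role as unresolved.

The evidence for this approach is narrow and qualitative. Substitution by the added NLS is an untested explanation, and how often rescue misleads is unknown. Flanking regions may also contribute, and direct contact and importance in the plant each require separate experiments.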